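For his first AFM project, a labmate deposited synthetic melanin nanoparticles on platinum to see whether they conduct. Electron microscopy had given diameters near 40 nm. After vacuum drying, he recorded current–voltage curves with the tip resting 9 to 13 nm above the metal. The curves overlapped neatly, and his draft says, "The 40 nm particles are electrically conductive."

The draft overreaches. His actual gap was 9 to 13 nm, and leakage can make insulators appear conductive up to around 20 nm, well past tunnelling range. Experience elsewhere is mixed, sometimes showing much shorter reach, so he must test his setup.

He should measure vaterite and gold particles of assorted heights under identical conditions, then plot zero-bias slope against measured tip height. Melanin points count only above the height where vaterite becomes noise while gold still conducts. Until then, his curves establish neither conduction nor insulation.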